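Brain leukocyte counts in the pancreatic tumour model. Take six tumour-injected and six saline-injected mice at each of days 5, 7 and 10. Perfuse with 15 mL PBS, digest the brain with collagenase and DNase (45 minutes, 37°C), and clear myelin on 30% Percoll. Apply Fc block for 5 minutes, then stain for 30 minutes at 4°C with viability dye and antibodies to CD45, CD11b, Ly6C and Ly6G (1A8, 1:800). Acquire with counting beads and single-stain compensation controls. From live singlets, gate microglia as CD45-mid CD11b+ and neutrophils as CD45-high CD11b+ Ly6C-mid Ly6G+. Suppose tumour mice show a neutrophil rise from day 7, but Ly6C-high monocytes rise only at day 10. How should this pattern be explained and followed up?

My first question is whether resident cells could be posing as neutrophils, since activated microglia can raise CD45 and bind antibody nonspecifically. To enter this gate, though, they would have to become CD45-high and acquire both Ly6C and Ly6G signal. Microglia and most border macrophages have little Ly6C, and 1A8 is Ly6G-specific, dilute and used after Fc block. That makes substantial misclassification unlikely.

I also wonder about location, because tumours can cause blood neutrophilia. Perfusion removes most freely circulating cells, so simple carryover should be small, but adherent cells and those in attached meninges can remain. That affects where I place the rise rather than whether it is real.

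I'd read this as genuine, sequential myeloid accumulation, with neutrophils rising between days 5 and 7 and monocytes between days 7 and 10, plausibly driven by tumour-induced inflammation and chemokines. The order alone doesn't show that neutrophils recruit monocytes. I'd follow up with paired blood counts, intravenous CD45 labelling and sections to locate the cells, and measure brain CXCL1, CXCL2 and CCL2 over time. Then I'd block CXCR2 or deplete neutrophils before day 7 and see whether the monocyte rise persists, checking tumour burden and verifying depletion independently of Ly6G.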